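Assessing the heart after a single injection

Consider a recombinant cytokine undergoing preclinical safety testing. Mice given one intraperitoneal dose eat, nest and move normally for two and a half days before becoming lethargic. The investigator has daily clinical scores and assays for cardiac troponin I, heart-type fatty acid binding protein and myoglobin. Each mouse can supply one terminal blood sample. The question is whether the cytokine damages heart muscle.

Blood should be collected while the animals still appear well, at approximately 24 and 48 hours, with a 6–8 hour group where numbers permit. A circulating marker reflects recent leakage. Sampling at peak exposure may precede that leakage, and sampling during lethargy may follow it, giving normal concentrations from a heart that is still damaged.

Each group requires time-matched vehicle controls bled in the same way, ideally without puncturing the heart. Agreement among markers strengthens the conclusion, although troponin carries the most weight because it is specific to cardiac muscle.

Routine histology is an unreliable safeguard, as mouse hearts can appear normal by light microscopy even when markers are high. Tissue should therefore also be fixed in glutaraldehyde for electron microscopy.

The suggested hours derive from sparse evidence and may not transfer between agents. Laboratories also differ over whether troponin declines after 36 hours or persists at 48. Investigators should verify the pattern with a time course spanning 2–72 hours, within humane limits, and confine negative conclusions to the times examined.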